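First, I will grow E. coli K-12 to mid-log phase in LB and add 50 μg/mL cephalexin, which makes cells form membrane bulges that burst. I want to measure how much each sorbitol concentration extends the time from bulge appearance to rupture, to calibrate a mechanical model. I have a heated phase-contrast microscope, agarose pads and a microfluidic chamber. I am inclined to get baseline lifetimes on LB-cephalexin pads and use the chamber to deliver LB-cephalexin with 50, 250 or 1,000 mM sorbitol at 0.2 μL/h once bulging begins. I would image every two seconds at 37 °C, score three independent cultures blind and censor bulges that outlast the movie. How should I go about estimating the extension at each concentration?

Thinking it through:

The extension is a difference between two lifetimes, so everything depends on whether the baseline differs only in sorbitol. On a pad, a bulge grows against agarose, in medium that can slowly concentrate through evaporation. In the chamber, it meets different confinement, fresh medium and a flow that starts just as the membrane becomes vulnerable. Drag could shorten its life, while altered support or growth could lengthen it. Subtracting the pad value would credit all of this to sorbitol. That could swamp the effect at 50 mM, which adds only about 1.3 atmospheres of osmotic pressure.

Delivery also takes time. A flow of 0.2 μL/h is about 3 nL per minute, so even 30 nL of upstream volume means a nine-minute delay, comparable to or longer than many bulge lifetimes. Fragile bulges could burst before sorbitol arrives, while those that encounter it are already selected survivors. Counting only the latter from their first appearance would create apparent protection even from an inert solution.

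The cells will meanwhile accumulate potassium and other solutes, recovering turgor over minutes, and K-12 can metabolize sorbitol. Consumption should hardly dent a replenished supply, though. Turgor recovery is part of the real response, so it affects how the model interprets the extension without invalidating the measurement. Two-second frames should be adequate for lifetimes of minutes, and censoring properly handles bulges that outlast the movie.

I would replace the pad baseline with a sorbitol-free LB-cephalexin switch in the same chamber, using identical flow and timing for each culture. I would also time the medium's arrival at the cells with an inert dye. Then compare survival from arrival among bulges of similar age, analysing those that form later separately, and report the difference in mean survival over a fixed window, with cultures as the replicates. I cannot say which way the pad baseline would bias the answer, but I am fairly sure the risk is too large for calibrating a model.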